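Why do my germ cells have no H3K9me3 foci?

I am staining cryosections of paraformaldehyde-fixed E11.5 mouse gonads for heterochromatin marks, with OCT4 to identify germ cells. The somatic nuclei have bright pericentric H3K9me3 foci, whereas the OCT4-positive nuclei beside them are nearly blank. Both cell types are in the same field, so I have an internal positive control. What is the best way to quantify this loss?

First check that it is a loss. Routinely fixed germ cells at this stage can look negative while retaining H3K9me3. Their neighbours stain normally either way, so they cannot validate the result. You might suspect overfixation and try antigen retrieval, but it is additional fixation that preserves the signal. Altered epitope availability is the suspected, unproven explanation.

Thaw fresh slides, wash off the embedding medium with PBS, and **post-fix for 30 minutes at 37 °C**. Using 4% paraformaldehyde is reasonable. Rinse, block and stain without heat retrieval. The evidence from sections is limited and qualitative, so include a slide post-fixed for only ten minutes at room temperature to see the dependence yourself.

Confirm any difference in nuclear spreads, made by letting freshly dissociated gonadal cells dry slowly in 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2. With identical imaging settings, compare mean intensities across whole nuclei and in above-background regions overlapping dense DAPI. Expect somewhat reduced H3K9me3, and report loss only if both preparations show it.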